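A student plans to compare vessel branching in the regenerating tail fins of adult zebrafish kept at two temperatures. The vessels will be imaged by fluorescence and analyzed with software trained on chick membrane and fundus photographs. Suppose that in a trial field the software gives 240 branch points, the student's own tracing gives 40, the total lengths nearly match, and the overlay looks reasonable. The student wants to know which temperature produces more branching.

**1. Do the matching lengths and reasonable overlay support the count of 240?**

They do not. In mouse skinfold chambers, a tool trained this way can pass both tests while reporting up to about ten times the manual count. The likely cause is that thick vessels become meshes and single junctions are marked repeatedly, although different counting rules may contribute. Fins need their own check.

**2. How should the student make that check?**

The student should settle whether capillaries count, then trace identical regions in representative images from both temperatures, including the densest. After skeletonizing the tracings and counting junctions, the student compares branches and length separately. Next comes the overlay, widest vessels first, with a tally of junctions within a lumen, duplicates, artifacts and misses.

**3. Could the student simply divide every automated count by six?**

No fixed divisor is safe, because the ratio depends on the person tracing. Hand counting is workable, though not proven more accurate. With a gap this large, the student should personally count both groups under one fixed rule.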